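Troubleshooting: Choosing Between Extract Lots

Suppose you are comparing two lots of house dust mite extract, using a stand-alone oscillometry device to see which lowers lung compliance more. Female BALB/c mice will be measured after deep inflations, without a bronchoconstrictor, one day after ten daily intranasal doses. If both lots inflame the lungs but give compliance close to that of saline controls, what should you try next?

Switch your primary outcome to compliance from full-range pressure–volume loops, borrowing suitable equipment if necessary. In this model, expect that value to drop by about a third while oscillometry stays nearly normal and loops from air-filled lungs barely fall. Your readings therefore do not show that either lot is inactive.

Finish other mechanics first, because degassing is terminal. Under deep anesthesia, empty the lungs by oxygen absorption, ramp to 40 cmH₂O, and deflate to −10 cmH₂O. Compare the lots on that measurement, stating that the comparison concerns full-range compliance alone.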